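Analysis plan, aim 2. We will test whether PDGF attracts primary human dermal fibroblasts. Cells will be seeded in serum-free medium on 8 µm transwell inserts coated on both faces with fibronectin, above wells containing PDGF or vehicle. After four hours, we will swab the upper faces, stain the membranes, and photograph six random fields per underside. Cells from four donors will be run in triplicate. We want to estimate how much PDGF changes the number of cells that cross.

The standard analysis counts stained underside cells, which misses any that crossed and then fell into the well. That loss matters chiefly in assays lasting a day or more, particularly with serum on top or treatments that loosen attachment, and the lower well must then be counted too. Our assay ends at four hours, with serum-free medium above, so the fibroblasts have little opportunity to cross and then leave the coated surface. We will therefore use underside counts, averaging fields within inserts and inserts within donors, and compare PDGF with vehicle, paired by donor.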